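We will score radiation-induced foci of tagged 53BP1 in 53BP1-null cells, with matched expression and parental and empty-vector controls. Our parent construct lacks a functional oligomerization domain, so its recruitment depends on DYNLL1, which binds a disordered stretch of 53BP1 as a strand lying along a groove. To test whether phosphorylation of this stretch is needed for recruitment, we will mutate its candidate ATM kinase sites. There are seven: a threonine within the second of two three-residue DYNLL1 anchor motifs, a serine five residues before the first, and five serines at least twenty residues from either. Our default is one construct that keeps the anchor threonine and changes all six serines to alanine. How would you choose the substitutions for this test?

The null background, matched expression and controls should make a recruitment defect measurable. The difficulty is attributing it, because this construct depends on DYNLL1, and any substitution that weakens that interaction directly could imitate a requirement for phosphorylation.

The anchor threonine is the obvious hazard. Replacing it would probably damage binding regardless of phosphorylation. Keeping it leaves one candidate site untested, but a phosphate on an anchor residue packed into the groove is more likely to obstruct binding than to promote it. Retaining it is therefore sensible, provided the conclusion is restricted to the serines.

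The five distant serines raise little concern. At twenty or more residues from either anchor in a disordered region, they lie well beyond the bound strands, and there is no stable fold for alanine to disrupt.

The remaining serine cannot be cleared in the same way. The three-residue anchor is only part of the binding site: DYNLL1 holds a strand of roughly eight residues, most of the remainder lying on the amino-terminal side of the anchor. A serine five residues upstream sits at about the edge of that footprint, where its side chain could contribute to binding. Alanine might well be tolerated, and the second motif might compensate, but neither is established, and without the oligomerization domain there is little backup for weakened binding. Normal foci with the six-serine mutant would thus be informative, whereas lost foci could reflect either missing phosphates or a damaged docking site.

Simply leaving that serine intact would avoid the ambiguity but omit the site best placed to regulate binding. Its contribution needs to be separable.

I would keep the threonine and make two constructs, one changing only the five distant serines to alanine and one changing all six. A defect in both would support a role for distant phosphorylation, and normal foci in both would show that these serines are dispensable. If only the six-serine mutant fails, compare DYNLL1 binding to unphosphorylated wild-type and mutant peptides before attributing the defect to phosphorylation.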